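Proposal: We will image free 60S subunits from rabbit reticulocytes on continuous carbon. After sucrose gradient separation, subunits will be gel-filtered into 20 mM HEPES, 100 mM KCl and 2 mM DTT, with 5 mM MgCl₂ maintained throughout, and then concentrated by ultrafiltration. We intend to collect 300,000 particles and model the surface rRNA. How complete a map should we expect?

Review: Many readers would first fear unfolding from magnesium loss, but holding it at 5 mM takes care of that.

What catches my attention is that an isolated part of a larger machine will be stripped of its accompanying solute immediately before its harshest handling. Small dissolved molecules can help keep macromolecules folded and apart. Without them, contact with a filter or with air may make particles stick together or disturb whatever projects furthest.

Gel filtration will remove essentially all the sucrose here. Human 60S subunits can aggregate in its absence, and with only a little they can give a 2 Å core surrounded by disordered rRNA, even on carbon. The evidence is limited and the mechanism unproven, so for rabbit this is a suspicion. I would nonetheless be prepared for fewer usable particles than planned and for gaps in the very regions you want, which might be misreported as natural flexibility.

Please split the pool and retain sucrose in one half. Skip the column for that half, dilute it once, sixfold, to 12% sucrose and 90–100 mM KCl, and concentrate it to about 2 µM. A tenfold dilution at the plunger then leaves 1.2%. Inspect both halves for aggregation and, if both are usable, compare maps made from equally many particles at about 6 Å. If rabbit subunits share the sensitivity, the half with sucrose should show better dispersal or fuller outer density, and that is the half to use for the main collection.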